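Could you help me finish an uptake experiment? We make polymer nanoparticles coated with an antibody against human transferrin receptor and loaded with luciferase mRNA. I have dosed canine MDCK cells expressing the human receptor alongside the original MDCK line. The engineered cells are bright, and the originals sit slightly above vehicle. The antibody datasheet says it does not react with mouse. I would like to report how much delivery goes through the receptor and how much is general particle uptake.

Measure general uptake by blocking the receptor within each line. MDCK cells have their own transferrin receptor, and a negative result in mouse does not tell you whether your antibody binds the dog protein. If it does, subtracting the original line counts some receptor-mediated delivery as background.

1. Plate both lines in replicate for three treatments: vehicle, targeted particles, and targeted particles with excess free antibody. Use the coating antibody as the blocker so that it competes for the same epitope.
2. Add the blocker one hour before the particles and maintain it throughout. Increase its concentration until inhibition stops improving.
3. Include wells with an isotype antibody in place of the blocker, and wells with particles carrying an irrelevant antibody. The isotype should leave delivery intact, and blocked readings should come close to those of the irrelevant particles.
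4. Read luminescence, since counting positive cells can hide a faint contribution. Normalize to cell number or protein, then subtract the matching vehicle blank. Call the unblocked value U and the blocked value B.
5. For each line, calculate receptor-dependent delivery as U − B and its share as (U − B)/U. B in the engineered cells is the general uptake you want to report.
6. Look closely at the original line. A reproducible drop on blocking suggests entry through the canine receptor. Engineered minus original then estimates only what adding the human receptor gained.
7. Stain the original cells with your targeting antibody. Staining supports that explanation, while confirmation takes knockdown or knockout.

The precedent for this concern is narrow. It involves EGFR in hamster cells and lacks genetic confirmation, so your antibody and particles need their own test. If blocking leaves the original cells unchanged and nonspecific uptake is similar in both lines, you can use the original line as background.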